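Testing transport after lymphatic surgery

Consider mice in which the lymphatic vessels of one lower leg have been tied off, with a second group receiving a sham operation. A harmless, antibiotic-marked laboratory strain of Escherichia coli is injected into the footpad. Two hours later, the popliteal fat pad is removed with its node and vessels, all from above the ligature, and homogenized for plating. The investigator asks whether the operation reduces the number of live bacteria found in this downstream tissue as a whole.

Colony counting is the appropriate measurement. Homogenize each specimen in a known volume, spread measured portions of serial dilutions on selective agar, and incubate overnight at 37°C. Calculate the recovery as colonies × dilution factor × homogenate volume ÷ plated volume. Include tissue from uninjected mice, keep the dissection boundaries constant, and state the detection limit. Compare the groups with each animal as one observation.

Such counts do become ambiguous when the aim is to demonstrate entry into a node's B-cell or T-cell zones. Bacteria that stop at the capsule or in attached lymphatics can produce hundreds of colonies by themselves, so entry has to be established by locating bacteria throughout stained sections alongside culture.

In this example, however, the endpoint covers all the tissue collected beyond the ligature. A bacterium resting on the capsule has made the journey being tested and is properly included. Histology is therefore unnecessary. A lower count in ligated mice can be reported directly as reduced recovery of viable bacteria from the node and its surroundings at two hours.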